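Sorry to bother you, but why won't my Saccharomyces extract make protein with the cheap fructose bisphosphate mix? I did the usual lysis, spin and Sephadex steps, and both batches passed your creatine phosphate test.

Most likely the Sephadex removed small molecules that glycolysis needs but creatine phosphate doesn't. Make another batch, keep half off the column, and test both energy sources in both halves. Start the crude half without added NAD, which can lower yield. Skipping desalting can rescue fructose bisphosphate in Pichia, but is less certain in Saccharomyces.

Your existing extracts translate well, so keep them and try these alongside:

1. Add whichever your mix lacks of 0.5 mM NAD, 5 to 10 mM potassium phosphate and 0.1 mM thiamine pyrophosphate, which helps recycle the NAD. These may not replace what was lost.
2. With those present, try an extra 1, 2, 4 and 6 mM magnesium, because fructose bisphosphate binds it. Add it separately to avoid precipitation.
3. Add fructose bisphosphate to a creatine phosphate reaction. If the signal drops despite extra magnesium, check that the stock is near pH 7 and isn't a calcium or barium salt, then try less.

If nothing helps, or you need desalted extract, use creatine phosphate, titrated down to save money.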